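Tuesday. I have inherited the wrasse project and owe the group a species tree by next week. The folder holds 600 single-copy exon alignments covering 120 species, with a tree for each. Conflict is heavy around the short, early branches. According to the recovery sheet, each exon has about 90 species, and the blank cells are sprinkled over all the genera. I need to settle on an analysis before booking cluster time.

I will use hybrid weighted ASTRAL, leaving weak branches intact and converting aBayes supports with (3s − 1)/2. Do the blanks argue against that? Its lead over ASTRAL-III can reverse once scattered absences approach 80% per locus, where I would turn to Asteroid, unweighted ASTER and ASTRAL-III together. But 90 out of 120 means just a quarter missing, comfortably within the range, up to about 60%, where weighting helps. The exons also span the genera, so there is no clade restriction to send me to support-weighted ASTRID. I can book the ordinary run.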